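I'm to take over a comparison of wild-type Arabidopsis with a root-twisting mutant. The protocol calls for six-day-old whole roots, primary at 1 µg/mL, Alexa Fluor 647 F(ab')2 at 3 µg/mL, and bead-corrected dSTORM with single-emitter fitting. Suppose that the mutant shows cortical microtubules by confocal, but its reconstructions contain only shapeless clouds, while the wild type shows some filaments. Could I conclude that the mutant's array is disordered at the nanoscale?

I'd be treating a failure to reconstruct as a property of the specimen, in a thick, richly labeled sample. Methods that build images from individual detections lose structure whenever detections pile up or background swamps them. A sample can therefore look less organized merely because it holds more label.

Here the wall forces deeper illumination, adding out-of-focus secondary to the autofluorescence, and heavily coated bundles produce overlapping blinks. If the mutant has tighter bundles, or admits antibody more readily, it could fail while the wild type just scrapes through. I'd report disorder in an array that might be perfectly orderly. The confocal image wouldn't vouch for the staining, since confocal never needs isolated blinks. So I couldn't draw that conclusion yet. Labs disagree on how much trouble ordinary concentrations cause, which means I have to check.

At 3 µg/mL, the secondary alone can prevent reconstruction in whole roots. I'll leave the primary at 1 µg/mL and run both genotypes at 0.02, 0.04, 0.1 and 0.4 µg/mL secondary, anticipating an optimum around 0.04-0.1. If excess dye makes the clouds, dilution should turn them into filaments. I'll stop before wild-type filaments lose continuity, and compare the genotypes only where both give well-separated blinks and similar precision.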